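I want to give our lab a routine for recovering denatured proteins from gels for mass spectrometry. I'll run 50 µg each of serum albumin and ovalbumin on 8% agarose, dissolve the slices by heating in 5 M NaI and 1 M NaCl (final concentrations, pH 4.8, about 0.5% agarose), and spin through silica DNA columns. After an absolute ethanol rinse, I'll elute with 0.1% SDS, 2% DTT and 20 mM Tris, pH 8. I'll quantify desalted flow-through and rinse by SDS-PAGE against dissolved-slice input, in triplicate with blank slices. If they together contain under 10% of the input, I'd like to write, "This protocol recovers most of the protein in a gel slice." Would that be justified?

The proposed claim concerns protein recovered, whereas the measurement concerns protein that fails to stay on the column. The two are connected by a mass balance: input equals flow-through plus rinse plus eluate plus whatever remains on the silica or plastic.

Consider first whether the measured terms are reliable. Concentrated salt would distort SDS-PAGE, but the samples are desalted. Blank slices cover background from the agarose, and dissolved-slice input accounts for protein lost before the band was excised. Ten percent of a 50 µg load is 5 µg, so sensitivity should be adequate. Desalting could lose protein, but treating the input identically would largely correct for that. A result below 10% would thus reasonably indicate that over 90% was retained.

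The remaining question is whether retained protein comes off. DNA elutes readily because, at low salt and pH 8, both it and silica are negatively charged and well hydrated. A denatured protein has exposed hydrophobic segments, positive side chains and many hydrogen-bonding groups, allowing attachment at numerous points. Heating in concentrated salt near the isoelectric points of albumin and ovalbumin, followed by absolute ethanol, may also aggregate them within the membrane. DTT breaks disulfides but not these contacts. SDS can disrupt them, but there is no assurance that a brief exposure to 0.1% will do so. Poor elution is therefore a real risk.

The planned measurements cannot detect it. A column that captures 95% and releases 90% of the input gives exactly the same flow-through and rinse as one that captures 95% and releases 5%. Triplicates would only make that ambiguous result more precise.

The sentence would therefore not be justified, and the supportable statement is that most of the protein was retained by the column. To establish recovery, run the eluate on the same gels against a dilution series of the input, correcting for volumes. Claim recovery of most of the protein only if the eluate reproducibly contains more than half, and limit that claim to the two proteins tested.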